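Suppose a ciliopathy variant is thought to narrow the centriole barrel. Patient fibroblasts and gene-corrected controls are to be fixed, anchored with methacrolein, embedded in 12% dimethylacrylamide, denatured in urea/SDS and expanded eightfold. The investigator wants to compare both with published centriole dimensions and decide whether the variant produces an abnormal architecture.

Preparation alone can make a barrel look narrow. In certain cultured human cells processed this way, centrioles reach their greatest expansion after 7–10 minutes of anchoring and finish a third smaller after three hours. Scaling by the gel could therefore make healthy fibroblasts appear abnormal.

Treat both genotypes with 0.1% methacrolein for eight minutes at 37 °C, ahead of gelation. Then check control distal acetylated-tubulin rings against their expected 193 nm diameter. If they fall short, revisit denaturation, which also alters size, and the gel recipe before assigning any defect to the variant.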